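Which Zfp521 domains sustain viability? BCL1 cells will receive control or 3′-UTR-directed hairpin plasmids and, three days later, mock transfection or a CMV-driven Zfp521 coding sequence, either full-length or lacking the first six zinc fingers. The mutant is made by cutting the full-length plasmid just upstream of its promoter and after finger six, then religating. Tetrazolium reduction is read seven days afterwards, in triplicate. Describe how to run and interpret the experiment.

The obvious reading is that the hairpin lowers viability, full-length Zfp521 restores it because it lacks the targeted 3′ UTR, and failure of the mutant to rescue shows that fingers one to six are required.

Could the shorter plasmid itself explain that failure? A modest size change would barely affect delivery, but what was removed matters greatly. Cutting upstream of the promoter and after finger six deletes the CMV promoter and the start codon along with the fingers. The religated plasmid should make essentially no protein, so its tetrazolium signal will resemble the mock-transfected knockdown whether or not those fingers are needed.

Rebuild the deletion within the coding sequence, retaining the promoter and an in-frame start codon. Confirm comparable expression and nuclear localisation of both proteins, then compare each with mock in both hairpin backgrounds. Rescue by the rebuilt mutant would show that the fingers are dispensable, while failure alongside full-length rescue would implicate that region. As designed, the experiment can test full-length rescue but says nothing about which domains sustain viability.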